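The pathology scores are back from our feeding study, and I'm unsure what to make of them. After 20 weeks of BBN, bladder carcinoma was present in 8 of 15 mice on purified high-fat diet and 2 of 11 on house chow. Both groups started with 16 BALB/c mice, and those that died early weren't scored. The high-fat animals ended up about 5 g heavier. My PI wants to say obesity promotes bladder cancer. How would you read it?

It doesn't show that obesity promotes bladder cancer. The difference, 53% versus 18%, gives a two-sided Fisher's p of about 0.11. Five chow mice also went unscored, against one on high fat. If all six had bladder carcinoma, the comparison becomes 9/16 versus 7/16.

If these were females, the likeliest cause of those deaths is carcinoma of the renal pelvis or ureter, which BALB/c females on BBN and chow often develop. A purified diet may shift tumors toward the bladder without extra fat, so you could be seeing a change of site. Check by sectioning any saved kidneys, ureters and bladders, including those from survivors.

Diet is confounded too. Purified diet and chow differ in fiber, minerals and plant compounds that can alter BBN metabolism, and a 5 g difference doesn't establish obesity in relatively resistant BALB/c mice.

Report a numerically higher bladder incidence on purified high-fat diet and disclose the deaths. Then repeat with an ingredient-matched low-fat control and about 30 to 35 mice per group, measuring water intake and fat mass, necropsying every death and scoring each site separately. C57BL/6 males would suit this question better.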